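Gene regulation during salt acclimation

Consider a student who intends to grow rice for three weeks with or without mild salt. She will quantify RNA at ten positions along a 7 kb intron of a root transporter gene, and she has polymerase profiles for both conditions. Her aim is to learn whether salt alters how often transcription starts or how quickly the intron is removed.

The customary approach reads a flat treated/control ratio in urea-washed chromatin as a pure initiation change, but chromatin can lack the slope expected from faster splicing. That can happen in a long plant intron, which is reason to check in rice.

Measure total and chromatin RNA from one harvest. First plot the control's total RNA, calibrated against genomic DNA, since its shape governs the interpretation. A 5'-to-3' decline means that lariat degradation outruns elongation. Masking is then unlikely and, with both speeds unchanged, a salt/control total ratio rising toward the 3' end indicates slower splicing. With a flat or rising control, allow for masking.

Next, fit both ratio profiles to:

S(x) = F[(L − x)/v + 1/ks + fx/kd].

Here x is position, L intron length, F initiation rate, v elongation speed, ks splicing rate and kd lariat degradation speed. The lariat fraction f is 1 in total RNA and shared across conditions in chromatin. Constrain v with the polymerase profiles, and compare fits with chromatin f zero, f free and kd changing.

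Finally, divide each condition's spliced/unspliced ratio by its mRNA half-life. Report altered splicing when this estimate and the fit move in the same direction.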